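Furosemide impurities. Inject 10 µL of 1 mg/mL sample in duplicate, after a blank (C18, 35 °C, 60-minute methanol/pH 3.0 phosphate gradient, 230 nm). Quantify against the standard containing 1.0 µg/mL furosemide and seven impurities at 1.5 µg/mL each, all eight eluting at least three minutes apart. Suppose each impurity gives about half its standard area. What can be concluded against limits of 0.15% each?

Each impurity standard, at 1.5 µg/mL, corresponds to 0.15% of a 1 mg/mL sample, so its area marks the limit directly. Half that area represents about 0.75 µg/mL, or 0.075%. No response-factor correction is needed, because each impurity is compared with the same compound.

The sample does contain roughly 700 times more furosemide than an impurity at its limit, an excess that the standard lacks. Could the main peak distort its neighbours? It would have to spread across a gap of at least three minutes. The injection delivers 10 µg of furosemide, an ordinary load for an analytical C18 column, and at pH 3.0 this acid is mostly un-ionised and should give a well-behaved peak. Even a base width of roughly one to two minutes leaves the nearest impurity clear. Any detector saturation at the main peak's apex has no effect on peaks eluting at other times, and the sample's furosemide area is not used in the calculation.

To reverse the decision, interference would also have to remove half of an impurity's true area. A slight residual tail would not do that, and all seven peaks are measurable, with those nearest furosemide reading like those farthest away.

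Each of the seven impurities is therefore present at about 0.075%, and the sample meets the 0.15% limit for all seven.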